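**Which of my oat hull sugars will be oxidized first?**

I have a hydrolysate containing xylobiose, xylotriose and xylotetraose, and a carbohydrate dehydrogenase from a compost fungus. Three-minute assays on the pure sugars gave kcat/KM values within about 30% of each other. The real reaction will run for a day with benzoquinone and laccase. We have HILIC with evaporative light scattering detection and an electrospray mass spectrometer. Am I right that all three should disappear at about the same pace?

**Best answer**

Possibly, but you need to measure them together. You are relying on vA/vB = (kcat/KM)A[A]/((kcat/KM)B[B]), and apparent constants from brief assays can understate how strongly longer chains are favored in a mixture. Even matching time courses on the pure sugars would not settle it. The evidence is narrow and largely semi-quantitative, and the cause is unknown, so check your own enzyme as follows.

1. Set up each sugar alone and, most importantly, an equimolar mixture, all in triplicate with your intended acceptor system. Try 5 mM of each sugar, 0.2 mM benzoquinone and a threefold excess of laccase activity in 10 mM ammonium acetate.
2. Begin near 1 mU of dehydrogenase per micromole of reducing ends. The three-sugar mixture therefore gets three times as much of both enzymes.
3. Sample at 1, 3, 7 and 24 hours, adjusting after a pilot. You must catch partial conversion, because finished reactions all look alike.
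4. Quantify every sugar and acid by HILIC, each with its own quadratic calibration curve. You can make acid standards by complete oxidation with an oligosaccharide oxidase plus catalase.
5. For quick screening, use negative-mode electrospray with ammonium chloride. Each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Estimate conversion from peak heights as product/(product + substrate), but calibrate against HILIC, since this can read roughly 20 percentage points high at mid-conversion.
6. Confirm that sugar plus acid stays constant for each length. A contaminating hydrolase can make long chains seem preferred.
7. From the fractional conversions f in the mixture, calculate ln(1 − fA)/ln(1 − fB). Compare this selectivity with the kcat/KM ratio, allowing for the errors in both. Simple competition keeps it constant, so test added acid products if it drifts.

Meanwhile, report that the individual efficiencies are similar but that longer chains may still be consumed first.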